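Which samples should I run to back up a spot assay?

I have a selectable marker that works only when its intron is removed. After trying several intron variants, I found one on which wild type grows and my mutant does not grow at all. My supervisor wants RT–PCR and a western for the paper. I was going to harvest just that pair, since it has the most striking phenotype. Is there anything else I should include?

A quick run of that pair could wrongly suggest that your mutant splices about as well as wild type. Growth takes very little marker product, and an all-or-none plate result often comes from an intron that hardly splices in either strain. You may see mostly precursor RNA and no full-length protein in both.

Get your other variants back out and run both assays on each, in both strains. Base the molecular comparison on one that gives ample wild-type product and distinctly less mutant product. It may well be a variant you rejected because both strains grew. Keep your current favorite for the plate figure, and display the series so readers can connect the results. If its wild-type signal turns out to be clear, it can serve for everything.

Run your best-splicing variant as a positive control. If it is detected while both test lanes lack product, and the test reporter is expressed, you need a stronger reporter. Two signals below the detection limit cannot establish equal splicing.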